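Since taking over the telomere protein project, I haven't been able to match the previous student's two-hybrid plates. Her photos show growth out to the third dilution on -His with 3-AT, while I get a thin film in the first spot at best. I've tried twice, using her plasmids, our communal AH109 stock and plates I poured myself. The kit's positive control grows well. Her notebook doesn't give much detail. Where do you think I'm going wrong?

My best bet is that your plates contain more 3-AT than hers. The kit control is strong enough to grow at levels that suppress a weaker pair.

Pour -Leu/-Trp/-His with 0, 1, 2.5, 5 and 10 mM 3-AT, added at about 55°C. Spot fresh transformants in tenfold dilutions from OD600 1, alongside bait with empty prey and a -Leu/-Trp loading plate. Photograph on days three to seven at 30°C, since she may have incubated longer or diluted less. Use the lowest concentration that keeps the negative clean.

If even 0 mM fails, sequence her plasmids and try fresh AH109, or her frozen transformants if any survive. Also patch 50 to 100 colonies individually, with as many of each empty-vector control. A real pair may respond in only a minority of colonies, and she could have picked one. If your pair only grows where the negative does, her signal may have been autoactivation, so check her photos for that control.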